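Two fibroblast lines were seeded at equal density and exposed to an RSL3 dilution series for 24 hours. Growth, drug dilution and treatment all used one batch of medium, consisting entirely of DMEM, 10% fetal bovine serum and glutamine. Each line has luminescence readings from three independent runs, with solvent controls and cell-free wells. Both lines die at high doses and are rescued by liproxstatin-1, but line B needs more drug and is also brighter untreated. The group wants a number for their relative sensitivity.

A hasty comparison of raw counts would mistake line B's brighter baseline for better survival. To separate the two, write the signal at dose d as S(d) = b + A × f(d), where b is background, A is the untreated cells' contribution and f is relative viability.

Cell-free wells give b, and solvent controls give b + A. It follows that f(d) = (treated − blank) / (vehicle − blank), calculated separately for each line.

This cancels brightness but would not cancel protection by an additive. That concern arises when treatment medium contains a thiol such as β-mercaptoethanol, which can blunt RSL3 killing despite the drug acting directly on GPX4. Reports of this are inconsistent, so check such recipes with and without the additive. Here, the complete recipe is DMEM, serum and glutamine. No thiol was added at any stage, and no extra arm is needed.

Fit f against log dose, calculate EC50(B) / EC50(A) for each run, and report the geometric mean with its uncertainty. Line B can be read as less sensitive under these conditions.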